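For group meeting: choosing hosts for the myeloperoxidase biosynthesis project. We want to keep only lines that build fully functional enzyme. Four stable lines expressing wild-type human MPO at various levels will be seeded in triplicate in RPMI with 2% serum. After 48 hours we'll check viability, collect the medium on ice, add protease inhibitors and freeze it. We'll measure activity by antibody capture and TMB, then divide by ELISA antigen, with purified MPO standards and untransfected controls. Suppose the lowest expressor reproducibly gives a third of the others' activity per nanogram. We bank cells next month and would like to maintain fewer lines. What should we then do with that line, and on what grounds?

Low activity per nanogram could mean that this host inserts heme poorly, but the measurement describes protein that has spent up to two days in medium. Limited heme supply or overloaded folding machinery should chiefly affect the highest expressors, which makes a deficit in the lowest one suspicious. Viability checks address dying cells, while standards and untransfected controls address background. Washing after capture should remove most reversible serum inhibitors.

Washing cannot undo irreversible damage, however. Cells and culture medium generate some hydrogen peroxide, and MPO can inactivate itself while turning it over in the presence of chloride. With a similar peroxide supply in every well, each molecule in a dilute culture handles more oxidant, so a larger fraction may lose activity while remaining detectable by ELISA. Low serum offers limited protection, and ice and protease inhibitors at harvest come too late. This could reproducibly make the lowest expressor look defective even if it builds normal enzyme. The size of that effect here is uncertain, but fresh standards would not reveal it.

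The most direct check is to add purified MPO to untransfected cultures of each host at concentrations matching the low and high expressors, then compare activity per antigen at zero and 48 hours. Greater loss at the low concentration would implicate the culture conditions. Alongside this, measure enzyme from all four lines after a collection of only a few hours with catalase present, assaying matched amounts of antigen.

The line should be kept and banked, because the threefold difference alone does not establish faulty biosynthesis. Dropping it on those grounds is justified only if added enzyme survives and its freshly secreted enzyme remains deficient.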